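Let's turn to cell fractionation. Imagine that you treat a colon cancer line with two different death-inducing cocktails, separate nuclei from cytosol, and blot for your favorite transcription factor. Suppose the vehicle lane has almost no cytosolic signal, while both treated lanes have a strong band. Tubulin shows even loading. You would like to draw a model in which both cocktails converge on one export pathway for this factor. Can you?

Not from those bands. A protein that leaves alone and one that leaves with its neighbors give you the same blot, and tubulin cannot separate the two. Release can be selective in one death setting and not in another, so each cocktail needs its own comparison.

Probe every fraction for a paralog that is nuclear in these cells at rest. Keep the cells, detection method and harvest times matched, and collect several times before the cells rupture. Since proteins can also escape during extraction, image both in intact cells under each treatment.

Now read one cocktail at a time. If your factor moves and its relative stays, you have selectivity relative to that paralog. If both move, bring in an inert nuclear reporter. Its escape points toward leakage or failed transport, and its retention points toward regulation shared by the pair.

Then take whichever cocktails give selective release, test their single ingredients along with inhibitors and mutants, and let those results decide whether the arrows in your model meet.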